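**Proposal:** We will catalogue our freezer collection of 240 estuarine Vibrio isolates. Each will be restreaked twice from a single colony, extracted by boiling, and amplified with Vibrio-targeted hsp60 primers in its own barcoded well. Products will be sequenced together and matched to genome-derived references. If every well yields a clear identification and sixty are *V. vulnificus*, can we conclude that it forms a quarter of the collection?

**Review:** Mixed stocks would be most reviewers' worry, but two rounds of restreaking address that.

A species percentage obtained through PCR does bring unequal recovery to mind. When templates are copied together and their products counted, the better-copied ones take too large a share. Community hsp60 profiles tend to overstate *V. vulnificus* and *V. cholerae* in this way, possibly helped by primer affinity and by their carrying the gene on both chromosomes.

For that to matter, read numbers must stand in for cell numbers. Here each isolate has its own well and is counted once, whether it yields five hundred reads or fifty thousand. With every well identified, none has dropped out of the denominator either. The conclusion would be sound. Proceed as written, tally the isolates, and report sixty of 240 as 25% of the collection.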